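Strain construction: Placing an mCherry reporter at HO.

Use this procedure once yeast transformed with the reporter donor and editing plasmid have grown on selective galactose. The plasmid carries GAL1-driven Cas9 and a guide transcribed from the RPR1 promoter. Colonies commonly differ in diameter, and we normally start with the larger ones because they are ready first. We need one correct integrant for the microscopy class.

The larger colonies are fine to use here.

1. Count the GAL1 promoters. Favoring small colonies makes sense when two copies can recombine and yield big, poorly edited transformants. With the guide under RPR1, this plasmid has only one, and uneven growth alone says little about editing.
2. Streak out about ten isolated colonies, taking whichever are ready, since waiting for smaller ones has no known benefit.
3. Check integration with primers outside the donor's homology and sequence clean positives, because appearance cannot confirm an insertion.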